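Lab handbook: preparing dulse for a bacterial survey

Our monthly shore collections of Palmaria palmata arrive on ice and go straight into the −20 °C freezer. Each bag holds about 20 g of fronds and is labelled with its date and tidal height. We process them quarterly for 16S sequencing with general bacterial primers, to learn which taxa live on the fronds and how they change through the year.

1. Thaw the fronds, discard holdfasts and growing regions, and cut 2 g into even pieces. Do not swab or grind them, because injured cells release chloroplast DNA that competes for reads.
2. Submerge the pieces in sterile phosphate-buffered saline containing 1% BFR Peroxyvir. Its detergents and enzymes loosen bacteria that buffer alone leaves attached.
3. Shake at 180 rpm and 25 °C for two hours to free the cells.
4. Spin for 15 minutes at 300 × g and save the liquid, leaving algal fragments behind.
5. Spin that liquid for 10 minutes at 10,000 × g and 4 °C to collect the bacteria.
6. Extract the pellet with the GeneJET Genomic kit, alongside a blank. Bead-beating soil kits tend to bring more chloroplast DNA through.
7. Sequence a triplicate pilot to measure the chloroplast fraction, f, since experience with red algae is limited and they can still lose over a third of their reads. Order the desired bacterial reads divided by (1 − f).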